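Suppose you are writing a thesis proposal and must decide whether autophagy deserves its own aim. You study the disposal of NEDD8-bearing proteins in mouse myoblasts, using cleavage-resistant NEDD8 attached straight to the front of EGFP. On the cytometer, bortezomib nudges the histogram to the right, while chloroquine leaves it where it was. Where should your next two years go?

Put an eight-residue spacer after NEDD8 before you decide. Without one, this fusion is almost dark in mammalian cells, so a whole pathway can escape detection. Spacing can recover the light while leaving turnover rapid.

Then test it in your myoblasts. Block ubiquitin E1, divide added fluorescence by added protein on a blot, and compare with a bright, short-lived GFP on that membrane. If yours is severalfold dimmer, redesign it. And blot the chloroquine samples before dropping that aim, because even the spaced reporter's fluorescence remains unproven for autophagy.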